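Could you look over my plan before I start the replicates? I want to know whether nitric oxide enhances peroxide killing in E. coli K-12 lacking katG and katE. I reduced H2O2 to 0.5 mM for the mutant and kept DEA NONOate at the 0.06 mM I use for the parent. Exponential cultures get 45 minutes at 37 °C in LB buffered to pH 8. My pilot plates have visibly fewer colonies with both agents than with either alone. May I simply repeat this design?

Your design is suitable, so go ahead.

Carrying a donor dose into a catalase mutant causes trouble when that dose is high, around 0.6 mM. Such doses excel in the parent by inhibiting catalase. Without that enzyme, the protection that excess NO gives can cancel the sensitization caused by blocked respiration. You carried over 0.06 mM, which is already in the low range where that sensitization should show. There is no reason to search for another dose.

1. Grow independent cultures on separate days, and split each among no treatment, donor, H2O2 and both agents.
2. Keep the pH, liquid volume and vessel closure constant, because they affect NO exposure.
3. Plate after 45 minutes, and divide each count by the untreated count to obtain the surviving fraction, S.
4. Calculate I = log10[S(both) / (S(donor) × S(H2O2))] for each culture, and report the mean with its confidence interval.

If I is reliably negative, take it at face value. NO enhances killing without catalase under your conditions.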